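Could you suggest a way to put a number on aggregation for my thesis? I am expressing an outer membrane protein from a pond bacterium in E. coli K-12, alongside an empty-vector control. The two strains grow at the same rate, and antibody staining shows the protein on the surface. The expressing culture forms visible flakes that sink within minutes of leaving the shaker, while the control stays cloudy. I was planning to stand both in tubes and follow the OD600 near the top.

Go ahead with your standing tubes. Settling can miss cohesion when cells stick only after being pressed together, so a strain that stayed suspended would call for pelleting and timing its dispersal under gentle rolling. Your sinking flakes show that these cells already meet and stick in suspension.

Match the starting densities, leave equal volumes in identical tubes, and sample at a fixed depth for four hours, with frequent early readings. Plot OD600 as a fraction of its starting value, and compare the strains across at least three independent experiments.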